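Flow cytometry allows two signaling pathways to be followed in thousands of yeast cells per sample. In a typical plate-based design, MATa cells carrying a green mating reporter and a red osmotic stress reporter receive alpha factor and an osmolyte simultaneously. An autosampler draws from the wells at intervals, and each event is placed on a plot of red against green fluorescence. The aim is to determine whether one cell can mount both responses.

The choice of osmolyte matters most. Sorbitol looks like the gentle option, but at 1 M with 10 µM alpha factor it can kill approximately a third of cells in two hours. With 0.75 M KCl, expect only about one death in twenty. Dead cells cease reporter synthesis and may emit red light, so a simple quadrant count can make compatible responses appear mutually exclusive.

1. Make normal-strength synthetic complete medium containing 20 µM alpha factor and 1.5 M KCl, which is 1.12 g per 10 mL. Combine it with an equal volume of log-phase culture. A final KCl concentration of 0.5 M provides a milder shock.
2. Set up additional wells with no treatment, pheromone alone and salt alone. Duplicate every condition with a strain that has no reporters, to locate false signals.
3. Before treatment, at two hours and at the last time point, stain aliquots with 0.01% methylene blue. Examine several hundred cells under a microscope and divide the number stained by the number examined. If two-hour mortality is well above the expected level, consult the single treatments to decide which dose to cut.
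4. On the cytometer, use a dead-cell dye that is spectrally separate from both reporters. Set its gate with heat-killed cells, and report the percentage excluded. Never gate out death by reporter color, since that would also discard real single-pathway responders.
5. Collect samples for about three hours. Salt can delay the mating response by roughly half an hour and modestly lower its peak, although timing depends on the reporter.
6. Count quadrants among live events. Investigate any silent or red-only cluster for death before interpreting it.

If a non-ionic control is required, include sorbitol and analyze its survivors. The mortality estimates derive from one strain background, and the mechanism remains unexplained. Repeat the viability counts whenever the strain, dose, salt or order of addition changes.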